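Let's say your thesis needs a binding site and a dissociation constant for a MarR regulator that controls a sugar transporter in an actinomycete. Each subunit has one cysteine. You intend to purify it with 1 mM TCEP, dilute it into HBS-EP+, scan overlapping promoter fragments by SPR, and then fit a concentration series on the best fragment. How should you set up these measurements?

A fitted KD describes operator binding only if operator binding is what produced the signal. Oxidation can make a cysteine-bearing repressor of this family respond strongly on every fragment, hiding its real sites. Whether yours will is an open question, and you should not count on TCEP from the purification to protect it in HBS-EP+, which lacks reductant.

So start with fresh 1 mM DTT in the buffer you run and the buffer you dilute into. Scan at 10, 100 and 1,000 nM, allowing 60 seconds for binding and 60 for dissociation at 50 µL/min. Keep that top concentration, since a specific site can have a KD of a few hundred nanomolar. Correct the responses for how much DNA was captured, and align the positives.

If the entire promoter lights up, test one preparation in both buffers, with DTT and without, before writing that it has no preferred sequence. Where DTT leaves a discrete site, run your concentration series on that fragment with DTT present, and state the buffer beside the KD in your thesis.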